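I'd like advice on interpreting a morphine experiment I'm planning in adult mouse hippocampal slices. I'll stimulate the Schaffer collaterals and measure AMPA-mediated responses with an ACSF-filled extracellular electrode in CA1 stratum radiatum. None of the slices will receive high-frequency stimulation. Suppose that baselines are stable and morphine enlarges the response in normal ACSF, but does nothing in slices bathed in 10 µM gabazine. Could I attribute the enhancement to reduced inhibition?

An extracellular electrode leaves neurons intact, so they keep their own polyamines. That determines how far you can trust a negative result in gabazine.

Such a result can mislead in whole-cell recordings from mouse CA1 pyramidal neurons. There, a pipette lacking spermine lets AMPA currents climb and can conceal enhancement by tianeptine or a δ-opioid agonist, which is why those experiments need 100 µM spermine inside. Your electrode sits outside the cells and washes nothing out. You have no spermine to replace, and the ordinary comparison is the right one.

1. Set a submaximal stimulus, so that the response has room to grow in both conditions. Keep the pathway unpotentiated, as you intend.
2. Interleave slices in normal ACSF with slices in gabazine. Let the blocker take full effect before collecting a stable baseline, and watch for epileptiform activity that could contaminate the measurement.
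3. Give both groups the same morphine concentration for the same time, and run vehicle controls for drift.
4. Measure the response in the same way throughout, and confirm that the fiber volley stays steady.
5. Normalize each slice to its own baseline. Compare the size of the morphine effect directly between the groups, accounting for slices that come from the same animal.

The outcome you describe would fit what is known of morphine, which shows only disinhibition in adult rodent CA1 field recordings. Results on direct enhancement by µ agonists do differ between labs, and DAMGO can modestly enhance excitatory currents under GABA-A blockade. Your comparison with and without gabazine is the appropriate check, so repeat it for any other agonist you want to discuss.

If morphine's enhancement is present in normal ACSF and disappears in gabazine, report it as evidence of disinhibition in your preparation. Go ahead with the design as it stands.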